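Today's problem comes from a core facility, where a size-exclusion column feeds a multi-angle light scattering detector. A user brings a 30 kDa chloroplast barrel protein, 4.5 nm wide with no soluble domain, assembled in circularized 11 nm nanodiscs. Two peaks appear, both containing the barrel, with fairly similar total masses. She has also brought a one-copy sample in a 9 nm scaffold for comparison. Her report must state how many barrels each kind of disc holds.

Most of us would give the first peak two barrels. But the belt is a closed loop, and every barrel inside it occupies space that lipid would otherwise fill. Adding protein can make the particle more compact, so that it leaves the column later.

Begin with the fit. Take 2 nm off the disc diameter, and you have 9 nm of bilayer. Two barrels side by side also measure 9 nm. Whenever the copies match or exceed the bilayer width, expect an oval disc depleted of lipid.

Next, count lipids using N = 2(A − nP)/a. The area inside the belt, A, is about 64 nm². The footprint P, including the pore, is about 16 nm². The copy number is n, and a is 0.6 nm² per lipid. You get about 160 lipids with one barrel and 107 with two, and deformation removes still more. We have lost upwards of 35 kDa of lipid to gain 30 kDa of protein. That is why total mass may not tell these species apart.

Now make the provisional call. The extra barrel removes much lipid and adds little outside the membrane, so give the later peak two copies. Should that peak coincide with her 9 nm sample, do not borrow the sample's copy number. Pairs in a large belt can run with singles in a small one.

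Then test the call. Collect the peaks separately and count barrels in cryo-EM class averages. Cross-check on a calibrated gel. Each disc has two scaffolds, so n is twice the protein-to-scaffold molar ratio.

Finally, inspect the reference too. Small discs can shrink below their nominal size, lose lipid and perhaps alter the protein's conformation.

Remember that the evidence covers one protein and scaffold combination, and the lipid explanation is an inference. Large soluble domains, roomy or expandable discs, and aggregates may all give the familiar order.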